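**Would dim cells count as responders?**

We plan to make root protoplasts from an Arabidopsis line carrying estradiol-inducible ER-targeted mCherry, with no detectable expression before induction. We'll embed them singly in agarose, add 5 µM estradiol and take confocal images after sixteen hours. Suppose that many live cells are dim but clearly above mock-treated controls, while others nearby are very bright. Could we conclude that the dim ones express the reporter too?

**Best answer.** Weak signal near a strong source can be borrowed. Natural killer cells, for example, pick up a T cell surface marker when the two touch, and are then misclassified. Borrowing requires a path between donor and recipient after the label has been made. In intact roots, plasmodesmata provide one: ER-targeted mCherry can yield free protein that enters adjoining cells, filling nucleus and cytoplasm and resembling weak expression.

Your cells lose those connections when their walls are digested, and they are held apart before any reporter is induced. The path is gone before there is anything to send along it. So yes, the dim cells would be expressing. Set your threshold from the mock-treated protoplasts and count every live cell above it.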